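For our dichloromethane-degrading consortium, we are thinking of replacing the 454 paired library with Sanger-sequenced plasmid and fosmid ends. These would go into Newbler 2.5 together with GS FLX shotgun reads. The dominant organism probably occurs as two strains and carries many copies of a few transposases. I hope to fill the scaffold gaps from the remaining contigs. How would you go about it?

Those multicopy transposases will still pass through Newbler 2.5, which in mixed Dehalobacter assemblies leaves repeat tips that fit just one locus. Expect the same with your clone ends, so strict end matching would miss real bridges.

Take local overlaps above 95% identity, and query any conflicting tip by itself. Drop it for the unique flank if it matches beside another copy and reads anchored here don't support it. If not, hold both alternatives for clone pairs or PCR. Include overlapping bases once, then keep each fill whose junctions and length agree with your clone-end pairs.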